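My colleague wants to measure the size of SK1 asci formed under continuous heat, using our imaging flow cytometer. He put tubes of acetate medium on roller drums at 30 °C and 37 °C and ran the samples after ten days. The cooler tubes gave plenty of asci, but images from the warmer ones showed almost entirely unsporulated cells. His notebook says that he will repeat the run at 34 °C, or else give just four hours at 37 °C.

Either change would abandon his intended treatment too soon. How much heat sporulation tolerates depends on how the cells are cultured, and at 37 °C SK1 can go from very few asci in liquid to a large majority on solid medium. I recommend spreading the cells on acetate sporulation agar and holding them at 37 °C for ten days. The 30 °C controls belong on agar too, so that only temperature differs. He can then scrape the lawns into water, confirm asci by microscopy, and load the cytometer as before.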